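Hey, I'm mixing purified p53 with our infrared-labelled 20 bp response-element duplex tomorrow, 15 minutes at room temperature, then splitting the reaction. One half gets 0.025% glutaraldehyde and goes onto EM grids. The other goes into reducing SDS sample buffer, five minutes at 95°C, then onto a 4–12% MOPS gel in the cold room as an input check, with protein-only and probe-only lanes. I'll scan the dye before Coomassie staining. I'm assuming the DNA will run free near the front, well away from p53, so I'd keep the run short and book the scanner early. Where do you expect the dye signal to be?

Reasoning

For the dye to travel with p53, something would have to hold them together through SDS, reducing agent and five minutes at 95°C. Glutaraldehyde is the obvious candidate, but you split the reaction before adding it, so the gel sample never sees it. Recognition of the response element is noncovalent and needs a folded core domain, which will not survive that treatment. Unlike a topoisomerase, p53 has no normal covalent intermediate with DNA, and an ordinary labelled duplex offers no reactive group to trap it.

Could the complex form again in the cold room? That seems very unlikely, because the protein stays coated in negatively charged SDS, and cooling will not restore its fold. Infrared dyes can be somewhat sticky, but the detergent should suppress that as well. Your probe-only lane should therefore be a fair guide to the mixed lane, with the protein-only lane revealing any unrelated fluorescence.

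Heating may melt the 20 bp duplex, and some may reanneal, so a doublet or broadened band would be unsurprising. Both forms are small and highly charged, and should run far ahead of full-length p53 at roughly 50 kDa. In a 4–12% MOPS gel, species that small tend to crowd near the front, which favours your short run. Bromophenol blue can fluoresce in the 700 nm channel and overlap that region, but it would not create a signal at the p53 position. Scanning first avoids the infrared fluorescence from Coomassie.

I expect, with high confidence, to see the dye at or near the front, level with the probe-only signal and well below p53. Keep the run short and book the early scanner slot.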